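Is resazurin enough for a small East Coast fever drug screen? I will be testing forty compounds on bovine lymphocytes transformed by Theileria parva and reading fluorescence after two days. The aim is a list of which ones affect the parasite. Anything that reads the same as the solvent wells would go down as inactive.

Your inactive list could include working compounds. In T. annulata cultures, MC2646 lowers parasite load roughly as far as buparvaquone while host growth stays normal for days. It reduces T. parva too, though normal host growth is not established there, so measure both partners.

Give every compound 48 hours at 10 µM, beside solvent and 50 ng/mL buparvaquone. Stain with DAPI and anti-H3K18me1, photograph 30 fields per condition, and divide parasite nuclei by host cells. Record no reduction under these conditions only when that ratio matches solvent and buparvaquone lowers it.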